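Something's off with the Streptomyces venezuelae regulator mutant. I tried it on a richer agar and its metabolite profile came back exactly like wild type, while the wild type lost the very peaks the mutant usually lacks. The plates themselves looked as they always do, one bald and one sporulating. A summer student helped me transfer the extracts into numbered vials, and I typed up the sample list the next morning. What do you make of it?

The two sets of extracts were most likely swapped, either during transfer or when the list was typed. A new medium could shift either profile, but it would hardly make each strain take on the other's, and the normal plate phenotypes argue against mixed-up strains.

- Compare the vial numbers with the original tubes, any bench notes and the autosampler positions, and ask the student what order they used.
- Reinject from the original labeled tubes if any extract remains.
- Otherwise, extract fresh plugs from the bald and sporulating plates, or regrow both, labeling each vial as you fill it.

Don't simply relabel the data without that confirmation. If the reversal survives a fresh extraction, verify both strains by PCR and grow them on the old and new agars side by side.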